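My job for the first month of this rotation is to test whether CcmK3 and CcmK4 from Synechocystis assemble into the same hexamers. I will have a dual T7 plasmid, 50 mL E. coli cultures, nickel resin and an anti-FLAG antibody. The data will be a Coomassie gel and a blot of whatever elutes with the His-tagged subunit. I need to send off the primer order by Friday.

CcmK4 has to be the bait, since CcmK3 is insoluble alone. The easy primer design would append both tags to the C-termini, but for these proteins that lowers bait recovery and weakens the partner band. I could end up dismissing a pair that really co-assembles. Putting both tags at the N-termini also costs signal.

So His4 goes on the N-terminus of CcmK4, and FLAG goes on the C-terminus of CcmK3. I also need a positive control that co-expresses His-tagged and FLAG-tagged CcmK4.

Each gene gets its own T7 promoter and terminator. I will grow at 37°C, induce with 0.2 mM IPTG for three to four hours, and save lysate, soluble fraction and eluate. I will look at the Coomassie gel first, because without recovered bait the blot cannot tell me about mixing. The CcmK3 band should be intense but weaker than the control, and it should be absent if I mix separately expressing cells before lysis.

Friday's order will cover His4-CcmK4, CcmK3-FLAG and the FLAG-tagged CcmK4 for the control.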